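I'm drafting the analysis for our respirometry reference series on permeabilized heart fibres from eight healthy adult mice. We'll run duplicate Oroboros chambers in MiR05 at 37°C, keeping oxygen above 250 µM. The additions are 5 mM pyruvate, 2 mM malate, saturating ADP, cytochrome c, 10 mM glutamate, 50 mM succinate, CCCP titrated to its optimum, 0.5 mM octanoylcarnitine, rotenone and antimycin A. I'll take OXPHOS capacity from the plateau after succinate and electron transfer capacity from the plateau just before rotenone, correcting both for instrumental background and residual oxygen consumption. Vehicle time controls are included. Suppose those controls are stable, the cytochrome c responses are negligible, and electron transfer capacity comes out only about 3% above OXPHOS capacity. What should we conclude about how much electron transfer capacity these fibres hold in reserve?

A 3% increment puts OXPHOS at about 97% of electron transfer capacity, which is plausible for mouse heart, with its abundant ATP synthase and adenine nucleotide translocase. The question is whether anything in the protocol has artificially pushed the two plateaus together.

Oxygen above 250 µM makes a shared diffusion ceiling unlikely in well teased fibres. The negligible cytochrome c responses argue against outer membrane damage, and the stable vehicle controls exclude appreciable rundown or solvent inhibition before the later reading. CCCP inhibits respiration in excess, but titrating to the optimum deals with that as far as the method allows. Succinate at 50 mM adds a sizeable salt and osmotic load, but it is present at both plateaus, and it helps overcome inhibition of complex II by malate and oxaloacetate.

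Octanoylcarnitine is the one substrate present in only the second measurement. It feeds additional electrons through the electron transferring flavoprotein, so some of your 3% could reflect fuel supply. That would make the true effect of uncoupling smaller still. Acylcarnitines can also disrupt membranes, which could hide a reserve, but that is mainly a property of the long chain forms. An eight carbon chain at 0.5 mM, in medium containing albumin, is unlikely to do it, and any such inhibition would appear on your traces as a fall from the CCCP plateau. The albumin also binds CCCP, but the titration absorbs that effect.

I would therefore go ahead with the analysis and conclude, with good confidence, that these fibres have little or no electron transfer capacity in excess of OXPHOS capacity under these conditions. With saturating ADP and convergent substrate supply, the phosphorylation system can use nearly everything that substrate oxidation and the chain deliver. This concerns headroom above maximal coupled respiration, so it is compatible with a large reserve above the heart's resting demand.

Average the duplicate chambers and report the ratio with its confidence interval across the eight mice, since 3% may well be indistinguishable from zero.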